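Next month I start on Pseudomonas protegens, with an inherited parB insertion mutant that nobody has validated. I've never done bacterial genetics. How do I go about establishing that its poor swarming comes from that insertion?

The key test is to replace the disrupted parB with an intact copy at its native locus and see whether swarming returns.

First, streak the mutant and its actual parent to single colonies and freeze both in 20% glycerol at minus 80°C. Confirm the insertion by PCR and have both genomes sequenced. Look particularly at gacS and gacA, because spontaneous mutations there are common in P. protegens and abolish swarming.

Next, reproduce the defect. Start with 0.5% agar in your lab's swarming medium, spot 2 µl of cultures at matched density, and incubate overnight at 25 to 28°C. Keep plate volume and drying time identical, since moisture can swamp real differences. Use three independent cultures on separate days.

Then repair parB by sacB allelic exchange. One crossover integrates the vector, and sucrose selects cells that lose it through a second. Confirm by PCR and sequencing that the insertion, vector and duplication are gone, then compare with parent and mutant. In P. aeruginosa, the intermediate can stay defective despite normal-looking ParA and ParB levels, possibly from subtle imbalance. P. protegens may differ, but judge rescue after the second crossover.

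Recovery ties the defect to the insertion. To check for effects on neighbouring genes, make an in-frame deletion in the parent, which should also swarm poorly if losing parB is responsible. If a verified repair stays defective, suspect another mutation.

You can also deliver parB with mini-Tn7, which inserts one copy near glmS. Use the operon's native promoter, as the DNA immediately before parB may not contain one, and compare with parent and mutant carrying empty mini-Tn7. A plasmid is quicker, but excess ParB can cause defects itself. With either, full rescue is good evidence, but failure is inconclusive even if expression looks normal.

Run growth curves and a DAPI stain too, because parB mutants may swarm poorly simply through slower growth and chromosome loss.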